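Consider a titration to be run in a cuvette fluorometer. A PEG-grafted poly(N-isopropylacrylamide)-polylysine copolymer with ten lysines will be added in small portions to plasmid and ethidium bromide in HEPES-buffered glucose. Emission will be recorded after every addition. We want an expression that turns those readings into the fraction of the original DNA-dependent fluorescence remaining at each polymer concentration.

Begin with what contributes to a reading. Dye in buffer gives a background B. Free DNA adds a signal S, so its reading is D = B + S. At polymer concentration c, a fraction f of that signal survives on top of a background b(c):

F(c) = b(c) + fS.

The familiar calculation, [F(c) − B]/(D − B), therefore returns

f − [B − b(c)]/S.

It equals f only when the polymer leaves the background unchanged. Yet this kind of copolymer can lower the fluorescence of DNA-free ethidium by something like a quarter, probably through quenching. If a similar fall occurs with DNA present, the answer is too low by about B/(4S). That is trivial when B is tiny beside both S and fS, but serious when the remaining signal is comparable to the background.

We cannot observe b(c) separately in the mixture, so we need a stand-in, measured under our own cuvette conditions.

1. Record B and D with identical dye concentrations and instrument settings.
2. Titrate the DNA cuvette to obtain F(c).
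3. Make the same additions to a cuvette of dye and buffer to obtain P(c). Keep added volumes negligible, or add equal volumes of buffer to the B and D cuvettes and reread them.
4. Substitute P(c) for b(c), giving f = [F(c) − P(c)]/(D − B).
5. Compare the shift, B − P(c), with S and with the residual, F(c) − P(c).

Must this substitution recover the true fraction? It need not, and it is not known to beat the familiar calculation for accuracy. If polymer bound to DNA no longer dims the dye, P(c) would be too small early in the titration and f too large. Nor can a DNA-free cuvette separate displacement of ethidium from quenching of ethidium that remains intercalated.

Use P(c) when the shift is appreciable beside either S or the residual, and keep B when it is negligible beside both.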